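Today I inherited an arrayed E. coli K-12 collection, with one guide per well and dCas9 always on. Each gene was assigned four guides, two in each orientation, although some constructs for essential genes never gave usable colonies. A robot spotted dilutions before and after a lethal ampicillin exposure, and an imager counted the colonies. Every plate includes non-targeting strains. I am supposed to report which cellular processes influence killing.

The missing constructs are probably strong coding-strand guides, so scoring only that orientation would erase the ribosome. Template-strand guides repress mildly, which ribosomal genes are dosage-sensitive enough to feel. I will treat those wells as partial loss-of-function alleles and keep them out of both the controls and the strong-guide averages.

For each, I will calculate log2(after/before) from dilution-corrected counts, subtract the non-targeting mean, and plot by function. I predict that translation genes will survive better as a group, though I must measure that here. Flat wells may simply have too little knockdown.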